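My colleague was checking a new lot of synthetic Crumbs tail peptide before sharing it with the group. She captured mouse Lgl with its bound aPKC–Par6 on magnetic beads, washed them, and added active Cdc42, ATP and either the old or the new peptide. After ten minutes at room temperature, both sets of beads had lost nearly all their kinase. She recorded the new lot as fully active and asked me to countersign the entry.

I would not sign yet, since a tube of buffer might also have passed. Once isolated, this complex largely acts as if it has no nucleotide bound, and ATP alone dismantles most of it within minutes. The peptide's apparent job, helping Cdc42 speed ADP departure from the stalled kinase, was never tested.

She should restore that stalled state with 10 µM ADP in buffer containing 10 mM MgCl2, starting with a 10–15 minute incubation and leaving the ADP in. With the beads at 16 °C, she should take a baseline, add 1.4 µM Cdc42 Q61L, 100 µM GTPγS and 100 µM peptide, and follow directly with 100 µM ATP. Samples at 2.5, 5, 10 and 15 minutes will give initial rates of kinase loss per bait.

Occupancy is only inferred, so she needs ATP-only reactions with and without loading to show that her beads are stalled. She should also omit the peptide and try dilutions of both lots, because saturation could conceal a weak batch.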